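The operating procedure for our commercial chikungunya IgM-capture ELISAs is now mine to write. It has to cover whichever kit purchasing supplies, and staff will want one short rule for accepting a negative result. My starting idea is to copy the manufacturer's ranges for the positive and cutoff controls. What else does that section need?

Those ranges aren't enough. Controls that give signal without antigen or detection antibody, as in at least one kit, stay acceptable while weak detection antibody turns real positives negative.

I need something on every plate that depends on the whole reaction, which means an independently confirmed chikungunya IgM serum. Even that can succeed in a kit that misses most cases, so incoming kits and lots must also detect several known positives covering weak to strong.

My rule will require a qualified lot, passing kit controls and a positive independent serum. Otherwise, staff withhold negatives and retest using another lot or assay.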